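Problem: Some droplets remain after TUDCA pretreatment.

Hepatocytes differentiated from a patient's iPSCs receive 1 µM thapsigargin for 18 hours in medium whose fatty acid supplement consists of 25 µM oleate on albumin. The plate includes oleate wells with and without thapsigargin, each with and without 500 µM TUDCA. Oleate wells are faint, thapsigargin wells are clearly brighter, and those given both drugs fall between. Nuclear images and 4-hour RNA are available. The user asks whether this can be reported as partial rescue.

The medium contains a modest amount of oleate and no added palmitate. Residual lipid is hard to interpret when an assay is driven with something like 200 µM palmitate, because fatty acids then generate much of the signal and a chaperone's effect can be hidden. That circumstance calls for a palmitate series. Here the load is already light, and the matched oleate wells show that thapsigargin adds a clear increment. Analyze the plate as it stands.

1. Confirm that nuclear counts are similar across treatments. Cell loss can dim a well or change which cells remain to be measured.
2. Calculate lipid per cell using identical image settings throughout. Average the replicate wells for oleate alone (F), oleate with thapsigargin (S), and oleate with both drugs (R).
3. Report (S − F)/S as the proportion of signal due to the stressor and (S − R)/(S − F) as the proportion of that increase prevented. A rescue value between zero and one means partial rescue. The ratio becomes unstable when S approaches F, but these wells are clearly separated.
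4. Examine the wells given oleate and TUDCA without thapsigargin. If they fall below F, mention that some of the benefit may be unrelated to the added stress.
5. Measure CHOP and spliced XBP1 in the saved RNA. Four hours is a suitable time, since both can decline by the lipid endpoint. Lower levels with TUDCA would indicate that it eased ER stress.
6. Reproduce the comparison under the same conditions in independent differentiations, and use those as the replicates for statistics.

If these checks hold, report that TUDCA partly prevents thapsigargin-enhanced lipid accumulation at this oleate concentration. This supports a role for ER stress without proving it, because TUDCA has additional activities. Keep the oleate in future runs, as thapsigargin on its own leaves little lipid to measure.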